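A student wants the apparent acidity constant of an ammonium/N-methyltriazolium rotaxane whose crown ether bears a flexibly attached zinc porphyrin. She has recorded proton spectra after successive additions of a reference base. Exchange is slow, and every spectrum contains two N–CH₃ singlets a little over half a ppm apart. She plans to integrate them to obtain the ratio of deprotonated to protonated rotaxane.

**Which singlet represents the deprotonated form?**

Expect the downfield one, by about 0.6 ppm. Borrowing the upfield assignment from porphyrin-free shuttles would invert her ratio and spoil the constant.

**Why is the order reversed?**

The protonated dication probably folds more tightly, letting the porphyrin shield the vacant triazolium. Shuttling breaks this contact, removing more shielding than the crown adds. This explanation rests mainly on calculations.

**How can she check the assignment?**

The downfield singlet should grow with base, alongside a triazolium C–H signal about 1.5 ppm downfield of the original.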